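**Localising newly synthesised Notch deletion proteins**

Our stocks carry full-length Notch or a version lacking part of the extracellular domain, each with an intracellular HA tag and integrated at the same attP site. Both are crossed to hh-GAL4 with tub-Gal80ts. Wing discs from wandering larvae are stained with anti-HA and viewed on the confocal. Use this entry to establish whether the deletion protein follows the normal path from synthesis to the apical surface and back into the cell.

1. **Maintain both crosses at 18 °C.** Repression must hold beforehand so that the protein you see is new.

2. **Transfer to 29 °C for two hours.** This can already give detectable HA in individual, widely spaced posterior cells. Waiting overnight for a strong stain fills neighbouring cells and superimposes every stage of transport.

3. **Fix a starting sample immediately and cool the remaining larvae to 18 °C.** The receptor is still in the ER, making this the time zero for a chase. Collect again at one, two and four hours.

4. **Inspect the posterior compartment cell by cell before calling a disc negative.** Expect occasional positive cells instead of an even glow. Use high magnification and treat anterior staining as background. Capture the full cell depth, because the signal lies beside the nuclei.

5. **Adjust the induction if necessary.** Add time when no cells are labelled and remove time when they adjoin. Their separation is what makes clones unnecessary.

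6. **Identify each compartment by co-staining.** Appearance is unreliable, as ER puncta pass easily for endosomes. Use Calnexin at time zero and Golgin84 at one hour, when signal should lie apical to the nucleus. Compare with endogenously tagged Notch at two hours, when the entire apical membrane should be labelled. Use Rab5, Rab7 and a DNA dye at four hours, when endosomes and nuclei join in.

7. **Require this order in the full-length control.** Only then does a stalled deletion protein indicate a gross defect. Similar series leave subtle rate changes unresolved. Nuclear HA points to cleavage, even if target expression is undetectable.

8. **Study membrane clearance separately.** The subapical honeycomb needs a long induction, so use about 14 hours followed by a chase of about 28.

The schedule is a qualitative guide with a small evidence base. Repeat the calibration whenever the driver, protein, Gal80ts dose or chase temperature changes.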